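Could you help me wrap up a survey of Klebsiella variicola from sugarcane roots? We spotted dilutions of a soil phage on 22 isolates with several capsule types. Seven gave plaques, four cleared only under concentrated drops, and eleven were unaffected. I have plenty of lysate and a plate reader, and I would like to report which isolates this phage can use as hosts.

The usual next move is to respot the plates or run growth curves. Respotting repeats any bias of agar, and a phage can multiply without lowering turbidity. Clearing alone can occur with or without replication. Measure phage production in all fifteen doubtful isolates instead.

1. Choose the isolate with the most easily counted plaques as your indicator.
2. Dilute each doubtful isolate's overnight culture 1:100 into 6 ml broth, in triplicate, and add phage to 10^4 PFU/ml.
3. Include a known host, phage alone to measure carryover, and each isolate alone to expose prophages or inhibitors.
4. Shake at their usual temperature for three days, transferring 1:100 daily.
5. Filter samples before each transfer and at the end, and titre them on the indicator.

Two transfers reduce the input to about 1 PFU/ml, whereas a 5 µl spot detects 200 PFU/ml. Sustained counts with clean controls mean "replicates in liquid". Loss of phage that thrives on the known host means "no infection detected".

This approach comes from Acinetobacter baumannii and may uncover nothing in your species, so report agar and broth results separately to see whether they differ.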